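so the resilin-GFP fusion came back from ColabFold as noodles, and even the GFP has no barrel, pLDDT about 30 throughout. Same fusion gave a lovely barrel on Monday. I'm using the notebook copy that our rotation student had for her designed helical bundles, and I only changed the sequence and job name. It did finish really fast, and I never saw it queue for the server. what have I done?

You've almost certainly inherited her single-sequence setting. People often switch off the alignment search for designed bundles, which predict well without it, but AlphaFold needs homologues to fold GFP. That would explain the missing barrel, the fast finish and the lack of a server queue.

In the MSA options, change msa_mode from single_sequence to mmseqs2_uniref_env. Give the job a new name so that it can't reuse old results, then choose Run all so that the change takes effect. Easier still, open a fresh copy of the official ColabFold notebook and paste in your sequence, which also clears anything else she changed.

To confirm it, open config.json in the bad run's results and look at msa_mode, or check the coverage plot. You should find only your own sequence, whereas Monday's run should show many across the GFP.

If the mode was already right, check these:

- She may have edited the code to skip the search or load a fixed alignment. An A3M file containing only your query shows that no homologues were used, and the fresh notebook fixes that.
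- She may have reduced max_msa or the recycles for speed. Put max_msa back to auto and use at least 3 recycles.
- If the fresh notebook also fails, compare the pasted sequence with Monday's, then run GFP alone as a control. If the server is having trouble, upload Monday's A3M with msa_mode set to custom, provided the sequence is identical.

After the rerun, expect a barrel with pLDDT around 90 or above, with the resilin still looking like noodles. That part is right, because resilin is intrinsically disordered, and its position relative to the barrel means nothing. Judge the run by the GFP's own scores, since the resilin will drag down the average. Nothing here suggests a problem with your construct, and Monday's model is still fine to use.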